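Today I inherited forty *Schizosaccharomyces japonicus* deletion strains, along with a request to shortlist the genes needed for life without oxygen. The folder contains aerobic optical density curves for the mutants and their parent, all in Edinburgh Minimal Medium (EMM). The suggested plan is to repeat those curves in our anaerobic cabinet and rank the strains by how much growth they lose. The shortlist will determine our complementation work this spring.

My ranking means nothing unless the parent keeps growing. It can manage anaerobically without added sterols, even at near-aerobic speed in EMM at 37 °C, but EMM outcomes vary among laboratories and the reason is unresolved. So I will try the parent first, in our cabinet at the screening temperature. I will preculture it anaerobically in EMM to dilute lipids made in air, then measure a second EMM culture. Should that stall while aerobic EMM and anaerobic yeast extract with supplements (YES) work, I will screen in YES or buffered, supplemented yeast nitrogen base.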